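A photosynthesis researcher naturally assumes that pigment in a purified complex is built into it. However, loose carotenoid travels along in unequal amounts, making mutant and normal complexes seem to differ. Another gentle density gradient removes the spurious difference.

Biofilm microscopy has a similar weakness. Cells that have simply sunk onto the surface stain like attached ones, flattering a poorly adhering strain until a faster flow sweeps them away. In each case, proximity passes for belonging.

**Worked case**

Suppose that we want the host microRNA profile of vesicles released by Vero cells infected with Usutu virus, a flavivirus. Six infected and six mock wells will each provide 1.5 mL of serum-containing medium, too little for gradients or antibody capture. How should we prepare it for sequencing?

Any bulk harvest will gather similar particles and report their contents together. Virions are our loose pigment, and could make infection appear to add vesicle cargo. With further separation unavailable, we must destroy the unwanted RNA selectively.

West Nile virions are more easily disrupted by heat than vesicles, and Usutu may share this weakness. Add RNase A (1 U/mL) to clarified medium, incubate for an hour at 56°C, spin for 15 minutes at 3,000 × g and precipitate the supernatant. The enzyme matters because heating alone leaves some viral RNA. Confirm in a pilot that infectivity and viral RT-PCR signal disappear while RNA-containing vesicles persist, then process all twelve wells alike.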